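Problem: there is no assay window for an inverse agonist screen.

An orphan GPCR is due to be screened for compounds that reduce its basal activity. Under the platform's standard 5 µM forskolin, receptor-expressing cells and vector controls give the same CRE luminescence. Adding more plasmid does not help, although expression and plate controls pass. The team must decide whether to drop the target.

Disable Gi and Gs separately before abandoning the target. Simultaneous activity can cancel, and more plasmid strengthens both sides. At submaximal forskolin, look for stimulation after pertussis toxin and for suppression in Gαs/olf knockouts that still respond to forskolin. Always divide by equally treated vector, and include known constitutive receptors.

Also try 0, 5 and 50 µM forskolin in the original cells, because weak cyclase drive favors Gs detection and strong drive favors Gi. If activity appears, screen with one pathway disabled. Otherwise, a compound that quiets both could be missed.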